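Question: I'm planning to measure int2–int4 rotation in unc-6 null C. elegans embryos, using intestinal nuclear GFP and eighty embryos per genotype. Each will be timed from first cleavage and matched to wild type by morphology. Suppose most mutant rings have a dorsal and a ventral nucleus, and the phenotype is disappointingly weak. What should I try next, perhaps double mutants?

Best answer: People will suggest staging errors, but your timing and matching cover those.

Look instead at how much your readout actually requires. When appearances are easier to get right than the outcome, judging by appearances lets failures through. Protein designers meet this when a helical bundle is folded and heat-resistant but binds poorly, possibly because its helices are misaligned.

Your nuclei are the reassuring fold, and the arrangement of the cells is what remains untested. You could spend months seeking a redundant pathway to explain rotation that never happened.

In netrin mutants, nuclei can be dorsal and ventral while the cells stay left and right. Expect almost no embryos to rotate all three rings. So repeat the single mutant with intestinal and general membrane reporters in separate colours. Reslice stacks from 395–440 minutes, and compare both boundaries with the dorsal and ventral midlines. If they remain there, the ring hasn't rotated, and one shifted edge isn't enough. Int2 still turns in roughly a third of mutants, usually backwards, so track the original right cell at eight-minute intervals from before rotation.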